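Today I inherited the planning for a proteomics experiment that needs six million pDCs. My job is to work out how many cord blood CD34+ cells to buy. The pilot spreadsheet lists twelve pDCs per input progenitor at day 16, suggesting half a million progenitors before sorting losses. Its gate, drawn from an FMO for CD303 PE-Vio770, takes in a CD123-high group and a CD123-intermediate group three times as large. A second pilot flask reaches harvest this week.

The order depends on that yield of twelve, and three quarters of it comes from cells I cannot yet trust. CD123-intermediate cells in these cultures can look CD303-positive through nonspecific binding, probably to CD64. The inflation would be (1 + 3)/1, leaving three pDCs per progenitor. I would then need two million progenitors before losses.

The FMO offers no reassurance, since it never saw the CD303 antibody. Neither would unchanged staining after a conventional block, or an Fc-engineered reagent. I need to try human IgG paired with a commercial blocker on the second flask.

First, I'll split the harvest into no block, the pilot's block, purified human IgG, TruStain FcX, and IgG plus FcX. Because this tandem dye may itself stick, I'll add a tube with IgG plus monocyte blocker.

Second, I'll start each blocker at 2.5 µL in a total of 50 µL and titrate our IgG stock. The tubes will sit for 15 minutes at room temperature, and the panel will go in with no wash.

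Third, I'll examine live, lineage-negative, CD11c-negative cells, tabulating CD303 intensity and percent positive for each CD123 group. The best condition leaves the least intermediate signal without dimming the high group.

Fourth, if that signal vanishes, I'll relabel those cells CD303-negative. If it stays, I'll sort them for CLEC4C mRNA before accepting it. Should restaining prove impossible, I'll flag it as unverified and possibly nonspecific.

Finally, I'll divide the number of CD123-high cells retaining CD303 by the progenitors seeded. The order is six million divided by the product of that yield and our fractional sort recovery.

I won't budget on intermediate cells maturing, since only a minority are likely to. Support for this blocking approach covers few donors and one protocol, so I'll recheck it on the new lot before the big sort.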